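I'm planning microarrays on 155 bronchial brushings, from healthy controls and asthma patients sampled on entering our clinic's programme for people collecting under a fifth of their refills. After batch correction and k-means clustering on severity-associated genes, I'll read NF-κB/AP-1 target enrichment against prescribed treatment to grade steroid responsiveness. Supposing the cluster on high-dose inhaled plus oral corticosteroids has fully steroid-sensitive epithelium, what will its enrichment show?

I start from why this readout works. Persistent NF-κB/AP-1 activity indicates steroid resistance in cultures given a known dose, or in patients whose dosing is assured. It relies on the drug having reached the cells, so that the receptor has had a chance to repress those targets.

These patients were selected for collecting under a fifth of their refills, and they are sampled on entry, before the programme can change that. Prescribed dose therefore probably overstates exposure fivefold or more. Could occasional doses suffice? A recent burst might suppress some individuals, but repression fades within days to weeks of stopping, so it is unlikely to quiet a whole cluster. Batch correction cannot fix this, and clustering on severity genes may actually gather the most undertreated patients together.

I therefore expect this cluster to show elevated NF-κB/AP-1 target enrichment relative to healthy controls, despite fully sensitive epithelium. Read against its heavy prescriptions, it would be wrongly graded steroid resistant. Weak induction of FKBP5 and TSC22D3 would be consistent with missing exposure, and prednisolone and cortisol levels could check recent oral dosing. To grade responsiveness, I would brush again after several weeks of observed or electronically monitored treatment, when the enrichment should fall, or challenge cultured cells with a known steroid dose.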